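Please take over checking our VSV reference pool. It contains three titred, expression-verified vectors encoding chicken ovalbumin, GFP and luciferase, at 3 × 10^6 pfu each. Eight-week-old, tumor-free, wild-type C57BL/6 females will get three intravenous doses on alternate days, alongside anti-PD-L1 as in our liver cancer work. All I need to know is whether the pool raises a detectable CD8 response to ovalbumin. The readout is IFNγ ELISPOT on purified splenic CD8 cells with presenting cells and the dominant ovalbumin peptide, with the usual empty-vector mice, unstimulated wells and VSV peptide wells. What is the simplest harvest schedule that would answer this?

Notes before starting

The question is only whether an ovalbumin response is detectable, so I need a day when it should be comfortably above background. Calling the first injection day 0, dosing ends on day 4. CD8 responses to intravenous VSV generally crest about a week after priming, which suggests a single harvest. What could leave that spleen falsely negative?

Neutralising antibody appears within days and may blunt the third dose, since all three vectors share a coat. But the first dose goes into naive mice, and 3 × 10^6 pfu of an expression-verified ovalbumin vector should prime well by itself. Injections this close together will behave as one extended priming, so I have no separate boost peak to wait for.

Competition deserves more thought. SIINFEKL and the dominant VSV nucleoprotein peptide both use H-2Kb, and every virion encodes nucleoprotein while only a third encode ovalbumin. That could bury a weak or tolerised epitope. Here, though, the peptide is foreign, binds Kb tightly and has a good naive repertoire in C57BL/6 mice, while GFP and luciferase are modest rivals. Even a severalfold reduction should leave plenty of spots from purified CD8 cells with presenting cells supplied.

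Could anti-PD-L1 move the window? It might alter the size of the response or shift its peak a little, but these are tumor-free animals clearing an acute infection. There is no liver tumor to draw effectors away from the spleen, and contraction takes long enough that missing the peak by a day or two would not erase the signal. The planned VSV peptide wells will also distinguish failed immunisation or assay trouble from an ovalbumin-specific blank, and the empty-vector mice cover specificity.

I'll take all spleens, controls included, on day 8, four days after the last injection, and run the ELISPOT on fresh cells from individual mice as described. I'm very confident that this one harvest will answer the question, and I expect it to be positive.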